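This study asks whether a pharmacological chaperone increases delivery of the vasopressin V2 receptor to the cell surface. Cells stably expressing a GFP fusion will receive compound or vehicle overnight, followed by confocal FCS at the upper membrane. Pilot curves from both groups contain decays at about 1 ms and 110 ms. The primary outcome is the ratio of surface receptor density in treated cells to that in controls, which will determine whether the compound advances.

A ratio based on total particle number could mistake a larger internal pool for improved delivery. Receptor on intracellular membranes lies within the focus, and fitting its millisecond decay as blinking credits it to the surface.

We will first establish what that decay is. In several cells per group, we will double the pinhole diameter. A longer fast time will indicate diffusion, while an unchanged one will be modeled as photophysics. We will also move the focus inward, which should increase an intracellular component's share. These checks are required because support for this interpretation comes from transiently expressed adrenergic receptors and may not extend to our line.

If diffusion is confirmed, both groups will be fitted with:

G(τ) = (P/N)[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

The photophysics factor is P = 1 − T + T·exp(−τ/τT), with τT initialized at 5–10 µs and constrained well below τfast. Calibration will fix the aspect ratio s and lateral radius w₀.

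The fast fraction f will vary by cell, since treatment may alter it. We will compare (1 − f)N/(πw₀²) between groups, stating that this density assumes equal brightness in both pools.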